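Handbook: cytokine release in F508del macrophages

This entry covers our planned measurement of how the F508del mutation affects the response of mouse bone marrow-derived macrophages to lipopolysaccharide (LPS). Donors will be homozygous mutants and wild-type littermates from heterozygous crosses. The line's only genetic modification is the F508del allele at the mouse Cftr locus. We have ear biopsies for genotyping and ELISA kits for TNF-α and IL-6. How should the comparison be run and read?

Each ELISA reading reflects cytokine released by cells that carry whatever CFTR genes their donor had. That causes trouble in gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, whose marrow-derived macrophages express a human rescue transgene intended for the intestine. A normal response in those cells cannot show that CFTR is dispensable, and they call for an RNA assay covering both species and a small trial of other donors.

Our line has no transgene. The mutant allele is the homozygotes' only source of CFTR, so the ordinary littermate comparison answers our question.

1. Genotype each donor. In this line, genotype establishes which form of CFTR the cells can make. F508del mice still make mouse Cftr RNA and can make mutant protein, so a PCR band or blot signal is no reason to suspect a transgene.

2. Pair homozygotes with wild-type littermates of the same sex. This limits differences in age, background and housing.

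3. Differentiate each animal's marrow separately, in parallel and with the same reagent lots, because culture conditions influence cytokine output.

4. Plate equal numbers of viable macrophages, and give each donor both LPS and vehicle wells. Equal numbers make concentrations comparable, and the vehicle wells reveal baseline release.

5. Collect supernatants after the same interval, and put both genotypes on every ELISA plate. This keeps timing and plate effects from being mistaken for an effect of the mutation.

6. Average replicate wells within each mouse, since the animal is the independent unit. Estimate the difference between genotypes with a confidence interval, taking the pairing into account.

Proceed with these littermates, and report that difference as the effect of F508del under your culture conditions.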